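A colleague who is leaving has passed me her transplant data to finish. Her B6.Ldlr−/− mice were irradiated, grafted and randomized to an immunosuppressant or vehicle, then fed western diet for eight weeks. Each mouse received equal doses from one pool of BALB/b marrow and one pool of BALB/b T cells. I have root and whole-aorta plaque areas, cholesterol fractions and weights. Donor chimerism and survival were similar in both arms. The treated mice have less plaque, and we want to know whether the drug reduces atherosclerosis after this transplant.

Before trusting smaller plaques in a transplant experiment, I should ask where the macrophages came from. Trouble arises when one arm has BALB/b donors and another has B6 donors. Inherited resistance can then apparently hide the damage done by alloreactive T cells, and the remedy is to compare each donor's marrow with and without T cells. Reports on that pattern conflict, so anyone comparing strains should check it with their own marrow-only groups.

Here, both arms drew on the same cell pools and engrafted equally. Donor background cannot account for their difference, and the randomized comparison answers our question without additional groups.

I will subtract the vehicle mean from the treated mean at each arterial site and give confidence intervals, using Welch's t-test if the distributions are suitable. I will report weights and cholesterol alongside, because the drug could act through lipids.

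If the reduction is clear, I will conclude that the drug lessens early plaque in these transplanted mice. Whether it does so by suppressing alloreactivity is a separate question.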